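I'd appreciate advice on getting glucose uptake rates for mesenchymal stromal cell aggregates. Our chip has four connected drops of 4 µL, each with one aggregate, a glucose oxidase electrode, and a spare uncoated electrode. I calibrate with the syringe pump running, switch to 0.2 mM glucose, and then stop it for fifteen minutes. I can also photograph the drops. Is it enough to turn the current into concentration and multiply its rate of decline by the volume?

It may be, but put those spare electrodes to work before trusting it. Your sensors measure enzyme-generated hydrogen peroxide. Once the syringe stops, that can build up enough to rival the signal from your low glucose concentration and conceal much of the uptake.

Coat the spares with hydrogel lacking enzyme, and do a run under your intended conditions that includes aggregate-free drops. Connect as few drops as possible, since glucose and peroxide both move between them. Add a closing calibration to detect enzyme degradation. Your calculation is reasonable if the spares carry little current compared with the sensors and the blanks read properly, with evaporation accounted for throughout.

If the spares show a sizeable signal, proceed as follows.

1. Extend the recording to hours, until the slower decay is evident. Fifteen minutes is unlikely to distinguish glucose loss from peroxide clearance.
2. Load a peroxide-only solution, stop the syringe, and fit the decline to obtain kP.
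3. Derive volumes from photographed heights and fit V(t) = V0 − Et. Calculate y = I·V/V0 from background-subtracted current.
4. Fit y = a·exp(−kP·t) + c·exp(−kt). Let your measured kP assign the exponents, because glucose could be either the faster or the slower one.
5. Estimate the enzyme's share as kE ≈ S/(F·V0), which assumes a thin layer collecting half its peroxide at two electrons each. With slope S in amperes per molar, V0 in liters, and F = 96,485 C/mol, kE is per second.
6. Calculate kS = k − kE and C(t) = C0·exp(−kt)·V0/V(t), with C0 = 0.2 mM. Uptake per aggregate is kS·C(t)·V(t).

Look for consistent kP among matching drops and lower peroxide where aggregates are present. The equations require good mixing, linear response, and first-order uptake, and they omit peroxide breakdown by cells. They have had little testing across cell types, so compare your estimates with a glucose assay on recovered medium.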